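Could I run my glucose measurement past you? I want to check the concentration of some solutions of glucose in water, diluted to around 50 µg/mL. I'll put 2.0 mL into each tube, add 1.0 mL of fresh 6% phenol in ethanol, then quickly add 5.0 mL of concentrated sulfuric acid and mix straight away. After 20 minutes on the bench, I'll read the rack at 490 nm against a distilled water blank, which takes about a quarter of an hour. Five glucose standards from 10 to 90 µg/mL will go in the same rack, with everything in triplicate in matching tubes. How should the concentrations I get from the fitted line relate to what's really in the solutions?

The calibration depends on a microgram of glucose producing the same colour in a sample as in a standard. Here both are the same sugar in water, treated with the same reagents in matching tubes, and 50 µg/mL lies in the middle of the standard range.

Timing is one possible difference, since the first tube is read at about 20 minutes and the last at about 35. Colour formation, however, is driven by the heat released when the acid is added and is essentially complete before reading starts. The product is then ordinarily stable for hours. A 5% bias would require absorbance to change by about that much between reading the standards and the samples, whereas the likely drift over a quarter of an hour is roughly a percent or so.

The water blank does not remove any colour contributed by the phenol, ethanol and acid. That background is common to standards and samples, though, so it appears in the intercept and cancels when the line is fitted without forcing it through zero.

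Ethanol as the phenol solvent could alter the heating and the colour yield relative to aqueous phenol. Every tube receives the same amount, so this changes the slope of the calibration without biasing the concentrations read from it. It can boil and spit as the acid enters, so the addition belongs in a fume hood with roomy, heat-resistant tubes.

The fitted concentrations should therefore match the true glucose concentrations of the diluted solutions, within ordinary scatter of roughly a few percent. A solution at 50 µg/mL should read approximately 48–52 µg/mL, with no correction needed for reading order or the blank. Multiplying by the dilution factor gives the original concentration.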